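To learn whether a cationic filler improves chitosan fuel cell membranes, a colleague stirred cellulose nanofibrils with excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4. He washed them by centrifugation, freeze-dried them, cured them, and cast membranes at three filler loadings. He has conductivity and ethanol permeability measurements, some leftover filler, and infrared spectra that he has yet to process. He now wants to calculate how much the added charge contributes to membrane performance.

That calculation assumes that the filler gained charge, and it may have gained none. Washing after treatment at pH 4 can remove essentially all of this silane, probably because little has condensed by then. His membranes may therefore contain ordinary cellulose.

He should first wash the leftover filler with ethanol and compare it with untreated fibrils. A successful treatment gives a positive zeta potential and added infrared bands near 2850 and 1467 cm⁻¹.

If these are missing, he needs a new batch. He should hydrolyze the silane at pH 8 for two hours, then react it with the fibrils at that pH for 24 hours at room temperature in about 2:1 water/methanol. The starting dose is about 60 mmol per gram of cellulose, since smaller doses are untested. Water washing, freeze-drying and one to three hours at 110–150 °C complete the preparation.

Once retention is confirmed, he can recast alongside unfilled chitosan and untreated-fibril controls at matching loadings. He should also examine dispersion, because pH 8 produces some aggregates. Even properly cationized filler may barely alter conductivity and can lower cell power.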